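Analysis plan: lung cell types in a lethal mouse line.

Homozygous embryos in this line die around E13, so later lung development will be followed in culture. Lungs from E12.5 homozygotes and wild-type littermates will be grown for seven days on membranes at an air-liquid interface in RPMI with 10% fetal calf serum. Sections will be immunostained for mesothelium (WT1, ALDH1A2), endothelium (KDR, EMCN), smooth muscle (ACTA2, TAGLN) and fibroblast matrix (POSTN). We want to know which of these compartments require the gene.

A hasty analysis could report mesothelial and vascular defects that have nothing to do with the mutation. After about a week in this system, even control lungs fail to reproduce the in vivo patterns of WT1, ALDH1A2 and KDR. The size of the mismatch has not been measured, nor has its cause been settled. ACTA2, TAGLN, EMCN and POSTN remain much as they are in vivo. We will therefore fix the marker panel before examining any mutant.

**Reference tissue.** We will grow several independent wild-type explants for seven days. We will also collect uncultured wild-type lungs at E14.5, when all three problem markers work, and near birth, to approximate the explants' total age. Fixation, embedding and sectioning will be identical.

**Staining.** All three groups will be stained for all seven markers in one run. A reader given coded slides will record whether each marker labels its expected structure.

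**Interpretation.** Failure in E14.5 sections will send us back to troubleshoot the staining. If the older uncultured lungs depart from the expected pattern in the same way as the explants, we will suspect tissue age.

**Admission of markers.** A marker will enter the genotype comparison only if it labels the right structure in both control explants and uncultured lungs. We expect to score smooth muscle with ACTA2 and TAGLN, vessels with EMCN, and fibroblast matrix with POSTN. Absent or unusual signal from a rejected marker will never count as a mutant defect.

**Mesothelium.** Selecting markers does not repair those that fail, and our homozygotes do not reach E14.5. If both mesothelial markers fail, we will first try a shorter culture or an independent mesothelial lineage label, although it remains to be shown that either makes the layer scorable. We will score mutant explants for mesothelium only if it is reliably identifiable in matched controls. Otherwise, we will assess it in uncultured E12.5 lungs or omit that end point.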